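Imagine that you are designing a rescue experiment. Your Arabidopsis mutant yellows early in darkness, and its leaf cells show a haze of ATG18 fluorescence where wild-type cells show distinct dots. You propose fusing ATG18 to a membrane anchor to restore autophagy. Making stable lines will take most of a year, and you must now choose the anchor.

That whole year rests on ATG18 being absent from membranes, which the haze cannot tell you. A dot requires many molecules in one place. If membranes bind ATG18 but never grow, you may see no dots at all, and your anchor would supply something the cell already has.

So begin with wild-type and mutant leaves, kept in light or darkened exactly as for microscopy. Make cold, detergent-free extracts, remove debris, and collect membranes at 137,000 × g for 20 minutes. Probe the total, soluble and pellet samples for ATG18 and ATG5. Verify the separation with UGPase and PIP2;7, and compare the pellets per unit of PIP2;7. Then ask independently whether ATG8 gains its lipid, using a 6 M urea gel with an atg5 null as the negative control.

When is anchoring worth trying? It makes sense when pellet ATG18 drops and its total does not. If ATG18 stays or builds up, and a detergent control argues against aggregates, aim your rescue later. Reduced lipidation points between binding and lipidation, while preserved lipidation points toward assembly.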